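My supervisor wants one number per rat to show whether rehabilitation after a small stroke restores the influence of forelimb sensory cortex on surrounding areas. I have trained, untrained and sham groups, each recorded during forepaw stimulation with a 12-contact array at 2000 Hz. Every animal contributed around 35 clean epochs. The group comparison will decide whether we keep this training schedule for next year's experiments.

The score will be sensory cortex outflow, so the comparison is only as sound as the estimated network. I will use a General Linear Kalman Filter and, above all, fit the epochs one by one. A joint fit at this rate with constants near 0.02 adapts quickly but can fill the network with false links, despite excellent fit. I could end up comparing noise between groups.

1. I will keep the full sampling rate, because stroke may have changed the interaction timescales. My 35 epochs should suffice, as gains tend to flatten beyond roughly 20.

2. The order must span the longest expected delay. Allowing 7 ms gives 14 lags. If information criteria disagree, I will lean slightly higher.

3. I will set both adaptation constants, for noise covariance updating and coefficient drift, to 0.03 in every group.

4. For each epoch, I will turn the lag-r coefficients A_r into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), where Fs is the sampling rate. Squared partial directed coherence from j to k is |A_kj|² / Σ_m |A_km|². I will average it over epochs and a band chosen beforehand, then sum over the other contacts to get each sender's outflow.

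5. I will validate in the shams, where contralateral forelimb cortex should be the driver. At its peak, I will subtract the runner-up's outflow from its own and bootstrap that difference across rats. The 95% interval should lie above zero. Separately, I will check latency against physiology, allowing for this method's lag, and compare expected targets with equidistant control contacts.

6. Then I will compare peak sensory outflow between groups. Support for these settings is narrow, so the conclusion must hold at nearby orders and constants.

If exact timing later becomes essential and the delays are known, I could fit jointly after antialiased downsampling to 500 Hz, with proportionally fewer lags and constants of 0.02–0.05. That risks losing brief interactions. Constants near 0.001 at full rate are less tested and surrender the speed advantage.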